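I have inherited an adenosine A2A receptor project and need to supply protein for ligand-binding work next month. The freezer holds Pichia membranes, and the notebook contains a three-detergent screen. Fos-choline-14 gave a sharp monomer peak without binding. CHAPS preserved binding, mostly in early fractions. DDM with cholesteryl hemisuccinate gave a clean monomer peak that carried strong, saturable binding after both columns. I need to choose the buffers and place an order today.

The first two entries make me think of blending detergents. That is useful when every detergent tried alone sacrifices either activity or the monomeric state. In that situation I would add a little CHAPS, around 0.1%, to at least as much Fos-choline-14, since CHAPS-heavy blends bring oligomers back.

The DDM entry settles the matter, though. Its monomers already bind ligand, and they do so after purification. Had the notebook shown only a promising crude extract, I would be more cautious, because DDM can look good at extraction and disappoint later. Here a blend has nothing to repair, and it would expose the receptor to a detergent that inactivates it.

I will order DDM and cholesteryl hemisuccinate and scale up the recorded conditions, keeping the same detergent-to-protein ratio. I will extract, clear by ultracentrifugation, run the affinity column and pool the monomer peak from gel filtration. As with any new batch, I will check purity, particle size and saturation binding before handing it over.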